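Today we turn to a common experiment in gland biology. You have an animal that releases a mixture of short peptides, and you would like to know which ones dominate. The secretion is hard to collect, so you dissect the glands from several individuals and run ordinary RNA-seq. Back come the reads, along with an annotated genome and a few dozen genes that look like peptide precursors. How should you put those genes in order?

Order them by coverage of the coding sequence: aligned bases between start and stop codons, divided by that region's length. You will be tempted to use whole-transcript TPM, but these genes can have most of their reads in a long 3′ untranslated region, which encodes no peptide. A barely produced peptide can then land near the top. So plot each leader's reads, and make sure they cover the mature peptide. This correction rests on reasoning and a few examples, so check it by mass spectrometry whenever you can collect enough secretion.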